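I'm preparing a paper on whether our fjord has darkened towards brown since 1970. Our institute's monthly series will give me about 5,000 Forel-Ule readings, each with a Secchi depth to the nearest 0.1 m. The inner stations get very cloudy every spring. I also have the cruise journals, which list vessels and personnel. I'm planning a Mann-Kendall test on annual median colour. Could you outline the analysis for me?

Make one table before running that test. Long coastal records sometimes lack classes 12-21 for years despite cloudy water, and Mann-Kendall cannot tell browning from a change in observing practice. The evidence for such gaps is slim, so see whether your fjord has one.

First, drop readings outside the 21 classes. For each year, tally the samples with Secchi depth no greater than 2 m, and how many of these scored at least 12. Your spring visits should be the most informative. If high scores occur all along, run the test as intended.

If they are missing for years, locate their first sustained appearance and ask the institute for equipment records. Journals naming only boats and people don't show which colour sets were used. The brownish Ule set might have seen little use, or spring water might have been greener.

Should that remain unsettled, describe the colour trend as unresolved and run your test on Secchi depth. Your 0.1 m resolution suits the job, but frame the paper around clarity, because depth cannot establish browning.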